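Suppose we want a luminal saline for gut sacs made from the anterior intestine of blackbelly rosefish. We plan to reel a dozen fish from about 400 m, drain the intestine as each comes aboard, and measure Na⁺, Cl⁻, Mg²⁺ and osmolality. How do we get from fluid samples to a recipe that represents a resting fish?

Each sample equals the fluid at depth plus whatever capture changed, and quick dissection cannot remove that second term. Relative to recovered rosefish, expect over triple the Na⁺, roughly 50% higher osmolality and less Mg²⁺, probably from seawater entry, though that is unproven. A saline copying those values inherits the difference.

It follows that resting values need rested fish. Hold them at 6°C and sample at intervals until values plateau. Before equating deck values with those at depth, test whether simulated capture shifts recovered fish. Mix your saline to the plateau concentrations.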